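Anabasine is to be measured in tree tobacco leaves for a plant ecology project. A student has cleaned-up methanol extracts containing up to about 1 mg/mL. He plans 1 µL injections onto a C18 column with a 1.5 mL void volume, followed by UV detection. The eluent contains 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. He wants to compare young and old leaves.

Question 1: Is the injection small enough for its solvent to be ignored?

No. It is just 1/1500 of the void volume, which satisfies the usual rules. Yet when a polar base owes its retention to a few millimolar hexafluorophosphate, so little methanol can still warp the peak unpredictably from run to run.

Question 2: What should he change?

He should increase the salt to 20 mM in the aqueous component and, if practical, prepare extracts and calibrants in mobile phase. Injecting 0.5 µL is the fallback if salt and solvent are fixed. He can offset longer retention by warming the column or adding acetonitrile.

Question 3: How will he know that it works for anabasine?

He must test it, because the guidance comes from nicotine and no firm salt threshold exists. He should overlay about six runs of his richest extract, in the solvent and volume he will really use. Consistent areas are insufficient unless tailing, widths and shoulders also match.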